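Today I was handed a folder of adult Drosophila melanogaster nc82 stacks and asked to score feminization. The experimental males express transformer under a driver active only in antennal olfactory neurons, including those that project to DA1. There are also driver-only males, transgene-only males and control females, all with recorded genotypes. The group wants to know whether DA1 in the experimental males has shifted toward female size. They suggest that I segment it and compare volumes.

The driver is confined to antennal neurons, and the outcome they care about is a glomerulus those neurons enter. That settles where I should measure. If I had to work out the sex of unlabeled brains, DA1 would be a weaker guide than the protocerebral ring, arch and junction, and I would inspect those first. Here I already know what each animal is, and DA1 is not standing in for the rest of the brain. A thick male arch would not tell me whether this glomerulus had shrunk.

So I will segment DA1 as they suggest. I will get the filenames masked, fix my boundary criteria, and trace both sides in every slice where the glomerulus appears. Total traced area times the z step gives me volume, and each fly will contribute the mean of its two sides. After unmasking, I will compare the experimental males with both male controls, using the females to show how far any shift has gone. I will send back the individual values, group differences and confidence intervals.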